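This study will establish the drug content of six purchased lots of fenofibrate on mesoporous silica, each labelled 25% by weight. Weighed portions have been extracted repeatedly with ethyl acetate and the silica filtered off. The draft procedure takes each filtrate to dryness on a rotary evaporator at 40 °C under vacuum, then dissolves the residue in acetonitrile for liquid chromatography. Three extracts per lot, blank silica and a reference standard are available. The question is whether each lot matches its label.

Evaporation will proceed at 40 °C under vacuum, as drafted. Those conditions are a concern when fenofibrate is being loaded into silica, where they can leave crystals and slow the powder's release, probably because the drug comes out of solution before it is adsorbed. That job calls for atmospheric boiling followed by vacuum drying. Here the silica has already been removed and the residue is redissolved before measurement, so its solid form has no bearing on the result.

1. Transfer each filtrate to a flask with rinses. Lower the pressure gradually to avoid losses from bumping, and evaporate to dryness.

2. Dissolve the whole residue in acetonitrile, rinsing the flask walls. Confirm that no solid remains, make up to a known volume, and dilute into the calibration range.

3. Take blank silica through the entire procedure to check for interfering peaks. Do the same with silica spiked with a known amount of drug to check recovery.

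4. Extract a portion of the spent silica once more. If appreciable drug appears, extend the extraction for all samples.

5. Run reference solutions spanning the expected concentration, then inject the samples in random order, with check standards at intervals to detect drift.

6. Calculate percent content as 100 × C × V × F/m. Here C is the measured concentration in mg/mL, V is the made-up volume in mL, F is the dilution factor, and m is the powder mass in mg.

7. Report the mean and standard deviation of the three extracts for each lot, and compare the mean with acceptance limits fixed before the run. Use the same moisture basis as the label.

The conclusions will cover drug content only. Any question about crystallinity or release rate will require measurements on the intact powders.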